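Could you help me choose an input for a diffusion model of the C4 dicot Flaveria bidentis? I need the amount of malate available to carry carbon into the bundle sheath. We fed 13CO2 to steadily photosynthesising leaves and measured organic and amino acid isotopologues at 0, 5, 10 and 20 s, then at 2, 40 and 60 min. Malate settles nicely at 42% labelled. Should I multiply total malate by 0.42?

Treat 42% as a ceiling, because it can include non-photosynthetic malate that labels slowly. Aspartate shares malate's precursor and should be almost entirely active, so first confirm that its unlabelled percentage (m0) falls smoothly towards zero. Then regress malate m0 (%) on aspartate m0 (%) across individual 0–20 s samples. The active percentage is 100 minus the intercept, and that share of total malate goes into your model. Experience with this approach comes from grasses and labs' findings are mixed, so compare both estimates in Flaveria. They may prove close.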